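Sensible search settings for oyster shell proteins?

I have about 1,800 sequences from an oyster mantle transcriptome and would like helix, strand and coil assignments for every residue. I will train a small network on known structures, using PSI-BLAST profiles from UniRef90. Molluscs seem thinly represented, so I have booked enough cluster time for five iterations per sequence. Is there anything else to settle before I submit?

**Best answer:** Start with two iterations and keep both profiles. Extra rounds find remote relatives, but those may differ locally from your protein, probably diluting the structural signal. A fifth-round profile alone could leave you two or three percentage points behind the early pair.

For training and oyster sequences alike, search the whole protein using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm` for output and a hit limit in the thousands. Inspect a few jobs for both files. Where a search converges early, use its first profile twice. Give each residue its one-hot code, 20 log-odds from round 1 and 20 from round 2. Leave the scores raw, as a sigmoid may lose a little information.

Experience elsewhere is mixed, so validate the pair against single rounds, and raw against squashed scores. Repeat across seeds and resample whole chains. If many sequences really do return few hits, try adding round 3 as an extra block on a labeled subset with similarly sparse hits, while retaining round 1.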